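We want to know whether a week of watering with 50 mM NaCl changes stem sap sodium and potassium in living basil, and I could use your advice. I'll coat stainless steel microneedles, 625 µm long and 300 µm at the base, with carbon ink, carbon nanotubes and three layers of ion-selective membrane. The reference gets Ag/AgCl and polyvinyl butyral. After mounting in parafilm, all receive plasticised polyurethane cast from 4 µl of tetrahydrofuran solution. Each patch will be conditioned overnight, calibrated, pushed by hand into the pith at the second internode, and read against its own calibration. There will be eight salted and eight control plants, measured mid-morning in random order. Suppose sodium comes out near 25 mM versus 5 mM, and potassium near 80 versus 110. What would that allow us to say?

The proposed differences correspond to about 41 mV upwards for sodium and 8 mV downwards for potassium, which sets the size of any artefact needed to explain them.

Tetrahydrofuran, besides carrying polyurethane, can soften the underlying membranes and parafilm, while plasticiser can redistribute between layers. However, 4 µl evaporates quickly, and overnight conditioning and calibration both follow. Any resulting change is included in the calibration, and serious damage would appear as a poor slope.

Insertion comes after calibration, so scraping deserves more attention. Exposed carbon or steel could shift the potential considerably. Yet polyurethane is a tough, flexible covering, young basil stem is soft, and each patch makes one very short entry. Damage should mainly produce erratic readings in both groups. To create this result, it would have to favour salted plants and move the two sensors in opposite directions, which is unlikely. Reading a standard after withdrawal would readily confirm that the layers survived.

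Silver/silver chloride also responds to chloride if the polyvinyl butyral layer does not hold its local concentration steady, and salted stems will contain more chloride. That would raise both apparent cation concentrations together. Explaining the whole sodium increase this way would require true potassium to have collapsed to about 16 mM, which is implausible after this moderate treatment. A smaller shift would mean that the potassium decline was understated, and the sodium-to-potassium ratio cancels a shared reference error.

The results would therefore support the conclusion that a week of 50 mM NaCl raised stem sap sodium roughly fivefold and lowered potassium by about a quarter, increasing their ratio from about 0.05 to 0.3. The sodium change is the more strongly resolved. Both describe local tissue sap at the second internode at mid-morning, and both fit the expected response to salinity.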